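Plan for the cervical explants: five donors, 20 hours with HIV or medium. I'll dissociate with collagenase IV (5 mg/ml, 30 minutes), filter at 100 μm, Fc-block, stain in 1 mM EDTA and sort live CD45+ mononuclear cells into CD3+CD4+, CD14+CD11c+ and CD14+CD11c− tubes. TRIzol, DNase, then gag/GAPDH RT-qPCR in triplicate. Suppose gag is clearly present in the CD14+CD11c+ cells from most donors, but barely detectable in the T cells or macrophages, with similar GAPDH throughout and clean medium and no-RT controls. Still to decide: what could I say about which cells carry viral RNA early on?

During the 20 hours, a virion must first diffuse into the tissue. On meeting a myeloid cell, it can be bound and internalised within minutes, with its genomic RNA intact. If it fuses with a T cell, that RNA is consumed during reverse transcription, and abundant new gag RNA generally takes about a day or longer to appear. This sampling time therefore favours captured virus over new production.

Infected T cells might enter the myeloid tube as doublets or sorting errors. To explain the result, however, a small contaminating population would have to supply much more gag per unit of GAPDH than the purified T cells do, while sparing the macrophage tube. With the T cell fraction barely positive, ordinary carryover cannot plausibly do this.

A productively infected T cell also lowers its surface CD4 and could fall outside the gate. Few cells are likely to have reached that stage by 20 hours in tissue, and their loss would not create the myeloid signal. During digestion, washing and EDTA staining, cells may also shed surface virions, whereas internalised ones are largely retained. The measurement thus reflects RNA that stays with the cell through isolation.

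The supported conclusion is that, among the three populations sorted at 20 hours, HIV RNA is preferentially associated with CD14+CD11c+ cells in most donors, consistent with early capture by dendritic-like myeloid cells. Similar GAPDH and clean controls argue against unequal input, background or DNA as explanations. Because gag is present in incoming virions, the result does not establish productive infection, transfer to T cells, or the absence of rare infected T cells.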